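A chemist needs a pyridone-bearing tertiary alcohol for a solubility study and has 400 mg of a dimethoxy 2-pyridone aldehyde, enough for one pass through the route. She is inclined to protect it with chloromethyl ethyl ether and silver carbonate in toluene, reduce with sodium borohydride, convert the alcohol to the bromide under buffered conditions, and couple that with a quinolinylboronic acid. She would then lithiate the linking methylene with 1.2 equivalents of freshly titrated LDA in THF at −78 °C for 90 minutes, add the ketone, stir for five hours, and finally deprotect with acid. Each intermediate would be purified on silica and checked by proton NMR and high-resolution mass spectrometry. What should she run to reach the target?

The whole batch depends on the first step, so it is worth asking whether the rule behind it covers this reagent. Silver's preference for pyridone oxygen comes from ordinary alkyl halides, while a chloromethyl ether gives a labile acetal and may behave differently. That only justifies a check. The actual outcome had to be found by running the chemistry: silver carbonate tends to put this group on nitrogen in such a pyridone, and that isomer can lithiate yet give no ketone adduct. An amine base in DMF favours oxygen, although the evidence is thin beyond this ring system.

She should use diisopropylethylamine (2 equivalents) and chloromethyl ethyl ether (3 equivalents) in dry DMF at about 0.3 M, stirring for about 3 hours at room temperature, on a trial portion first. Mass and proton NMR will not settle the isomer, so she should look for the acetal carbon near 91 ppm. She can then scale up, separate the O-ether on silica and continue as drafted.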